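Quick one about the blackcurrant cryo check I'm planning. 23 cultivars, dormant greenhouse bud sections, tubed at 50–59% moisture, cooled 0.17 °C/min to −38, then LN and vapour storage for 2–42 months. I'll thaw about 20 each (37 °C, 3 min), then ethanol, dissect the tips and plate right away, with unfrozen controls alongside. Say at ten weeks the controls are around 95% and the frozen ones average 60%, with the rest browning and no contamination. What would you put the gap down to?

The controls show that ethanol, dissection and the medium together cost only about 5% in healthy buds. The question is whether any step treats a thawed bud differently enough to cost another 35 percentage points.

Immediate plating omits the customary rehydration in moist cotton. That step matters chiefly for sections dried to around 30% moisture, whereas these went into tubes at 50–59%. Closed tubes retain that water, extracellular ice melts back into the tissue, and a tiny excised tip takes up water readily from the medium. Skipping rehydration is therefore unlikely to kill a third of the buds, and ten weeks allows ample time for slow starters.

Ethanol could penetrate scales loosened by ice, and dissection could aggravate oxidation in injured tissue. These effects might finish off some marginal tips, but brief exposure of an enclosed bud should mainly affect tissue that is discarded. The three-minute thaw is unlikely to add much heat injury, since much of that time goes into warming and melting. Storage should contribute little provided the vapour stayed below roughly −130 °C.

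The gap is best put down to injury from the freeze and thaw cycle, chiefly intracellular ice and freeze dehydration in the less hardy buds. Browning without contamination fits that, and greenhouse material at this moisture may be incompletely cold acclimated. The 60% is a fair estimate of recovery by this protocol, about 63% of the control value. Cultivars will probably differ widely, so the poorest are the ones to rebank with better acclimation or more buds.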